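An endotoxin-free purification kit is meant to deliver DNA that won't provoke an animal's immune system through bacterial residues. Even so, empty plasmid prepared this way can pass its endotoxin test and still slow tumour growth in mice. Detergent extraction largely removes the activity, so an undetected contaminant is probably at work.

Or consider antimycin A, used to shut down respiration. Different lots produce the same rise in a stress marker in heart-derived cells, yet one may halt division while the rest allow it. We don't know what distinguishes them.

In both, the preparation does something that its name doesn't promise, and the standard check looks elsewhere.

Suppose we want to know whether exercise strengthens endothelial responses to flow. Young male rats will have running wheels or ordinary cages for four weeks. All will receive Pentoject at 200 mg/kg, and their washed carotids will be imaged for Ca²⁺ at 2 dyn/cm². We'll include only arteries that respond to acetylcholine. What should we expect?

Notice that we again depend on a single product and a check that differs from our measurement. Any unadvertised activity will run through the whole experiment undetected. The injection corresponds to the plasmid preparation or the odd lot, and acetylcholine to the test they pass.

That only tells us where to look. What is known about this product is that it leaves just a few percent of carotid endothelial cells responsive to flow, even after washing, while about nine in ten still answer acetylcholine. Euthatal, with the same active ingredient, preserves the flow response, perhaps because it is formulated differently. So expect nearly silent controls, and probably nearly silent runners. Treating both groups alike wouldn't stop us from missing an effect of exercise.

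We should instead use rising CO₂, confirm death by femoral exsanguination, and check that nearly all control cells respond to flow alone. Should a barbiturate be unavoidable, we must show in a few rats that the exact product gives the same flow response as CO₂ before committing the trained animals.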